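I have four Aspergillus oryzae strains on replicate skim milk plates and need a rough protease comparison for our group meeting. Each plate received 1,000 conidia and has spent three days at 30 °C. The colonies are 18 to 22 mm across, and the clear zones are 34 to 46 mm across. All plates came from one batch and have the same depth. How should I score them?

Score them today. When a fungus spreads over its own clearing, the visible margin understates secretion, and a week at 4 °C helps by stopping growth while digestion continues. Your zones already reach well beyond every colony, so that hold is unnecessary.

Measure colony diameter C and outer clearing diameter H on all plates in one sitting. Report both, plus halo width (H − C)/2 and the variation among replicates. Present this as a rough ranking, and confirm any difference you intend to act on by assaying culture supernatants.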